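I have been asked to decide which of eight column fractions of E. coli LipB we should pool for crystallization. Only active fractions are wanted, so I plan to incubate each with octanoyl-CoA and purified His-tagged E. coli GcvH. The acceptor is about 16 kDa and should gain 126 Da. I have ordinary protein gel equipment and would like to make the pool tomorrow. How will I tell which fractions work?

A gain of under 1% sounds too small for SDS-PAGE, but that arithmetic would cost me my easiest assay. Octanoylated tagged GcvH runs visibly faster than the apo protein on a 12% SDS gel. If I searched above the starting band for something heavier, I could throw away good enzyme. I will load the eight quenched reactions beside apo-GcvH and a reaction with no enzyme. The lower GcvH band that depends on added enzyme is product, and the fractions that generate it go into the pool.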